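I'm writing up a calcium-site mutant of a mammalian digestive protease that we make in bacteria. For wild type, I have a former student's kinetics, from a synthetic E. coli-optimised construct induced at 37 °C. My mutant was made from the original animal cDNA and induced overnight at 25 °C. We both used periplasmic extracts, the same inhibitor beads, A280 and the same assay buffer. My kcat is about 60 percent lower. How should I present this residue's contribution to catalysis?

Numbers like these begin with folding in the cell, where translation and temperature can influence how much of a difficult protein becomes fully functional. Your beads then collect whatever binds, potentially including sluggish enzyme, and absorbance treats it all as equivalent. Wild type made by your two routes could thus disagree with itself severalfold. A 60 percent drop falls within that range.

For now, you can give apparent constants and say that the residue change is inseparable from differences in coding sequence and induction temperature.

To say more, revert the mutated codon in your own plasmid to obtain a matching wild type. Try that construct at two temperatures and keep whichever gives the higher specific activity. Make wild type and mutant side by side there, ideally three times, with the same strain and protocol. Titrate each batch, divide Vmax by its active-site concentration, and see whether the loss exceeds batch variation. Then confirm the ratio at the second temperature.

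Support for this concern comes from a single protease. Preparing the student's construct alongside your new wild type would reveal whether yours behaves similarly.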